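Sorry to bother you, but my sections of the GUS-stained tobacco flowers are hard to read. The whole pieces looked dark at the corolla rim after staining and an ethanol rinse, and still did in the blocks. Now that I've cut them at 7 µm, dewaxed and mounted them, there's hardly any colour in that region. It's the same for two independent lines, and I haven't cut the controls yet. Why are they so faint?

Most likely, 7 µm is too thin to show the stain. A whole rim looks dark because you're seeing through many cell layers. I'd consider these causes, in order:

1. There is too little precipitate per section. Try your existing slides under dark field, where weak GUS product shows up pinkish red, then recut at 15 to 20 µm without a blue counterstain.

2. Some of the darkness isn't GUS. Tobacco tissue browns readily during incubation, and that colour survives embedding. If your flowers have pink rims, some anthocyanin may also have lasted into the blocks and then washed out during dewaxing. Compare your blocks with the negative controls under a dissecting microscope. Real product is blue, so brown or reddish rims, or equally dark controls, point to browning or petal pigment. Next time, clear fully in several changes of 70% ethanol before judging.

3. GUS product was lost in dewaxing, since xylene can leach it. Photograph one section before and after. If it loses blue that the control never had, use two brief changes of Histo-Clear, about two minutes each, and mount promptly.

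Cutting one thick ribbon from each line and a negative control, and viewing them before and after dewaxing, will test all three in one go.

If the blue is real but still weak, vacuum infiltrate narrow strips of fresh corolla with 1 to 2 mM X-Gluc and stain overnight at 37 °C. You can then avoid wax altogether by cutting 50 to 80 µm sections in agarose and mounting in 50% glycerol.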